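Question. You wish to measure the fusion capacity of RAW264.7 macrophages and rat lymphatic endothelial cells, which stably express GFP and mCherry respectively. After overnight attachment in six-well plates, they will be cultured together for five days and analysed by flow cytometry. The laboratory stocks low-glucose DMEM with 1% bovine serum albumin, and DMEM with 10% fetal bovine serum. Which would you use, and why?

Model answer. Dye leakage is the familiar objection to two-colour assays, but these labels are genetically encoded.

The more important issue is that one option spares the subjects all adversity. A response evoked by adversity will then seem not to exist. Some mutant zebrafish, for instance, hug the bottom of an exposed tank but swim normally inside a chamber, possibly because shelter removes what they overreact to.

Serum is the shelter in this experiment, and using it would make capable cells appear almost unable to fuse. It is known for this pairing that double-positives stay below 2% of endothelial-labelled cells in 10% serum and reach about 30% without it. That withdrawal imitates tissue stress is plausible but unproven.

I would choose the albumin medium. I would attach 50,000 macrophages and 125,000 endothelial cells per well in 5% serum, wash three times next morning, and keep them serum-free through day five, reserving 10% serum for a negative control. Because starved cells may die and be eaten, I would monitor monoculture viability and verify shared cytoplasmic labels and multiple intact nuclei.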